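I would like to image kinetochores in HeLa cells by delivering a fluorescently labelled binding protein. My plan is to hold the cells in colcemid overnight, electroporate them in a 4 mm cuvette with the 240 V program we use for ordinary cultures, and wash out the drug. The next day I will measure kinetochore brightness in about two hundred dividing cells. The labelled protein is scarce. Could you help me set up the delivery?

Spend a little of that protein on choosing the voltage, because your program was set for cells that had seen no drug. In one mouse embryonic fibroblast line, overnight nocodazole followed by a large plasmid at 300 V in a 4 mm cuvette kills most cells, whereas most survive 250 V. Labs differ on this, and you have different cells, drug and cargo, so it is only a reason to test yours.

Arrest one culture as planned. Pool the floating and attached cells, since mitotic cells detach easily, and divide them into three samples with equal numbers of live cells. Add the same amount of one protein batch to each. Leave one unpulsed, pulse one at 240 V, and pulse one at 200 V, about 83% of your usual setting.

The next day, judge survival against the unpulsed sample and count the live cells with label inside them. Use absolute numbers, because a few bright survivors can give an excellent percentage. If 200 V gives more live labelled cells, use it for imaging. Otherwise, stay at 240 V.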